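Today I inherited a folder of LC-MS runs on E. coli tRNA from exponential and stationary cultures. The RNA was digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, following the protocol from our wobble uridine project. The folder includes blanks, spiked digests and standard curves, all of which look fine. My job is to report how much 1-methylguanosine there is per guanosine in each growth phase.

Labeling these numbers as lower bounds just because of the enzymes would undersell a sound measurement. That worry belongs to mnm5s2U and its seleno and geranyl relatives, which this digestion can partly release as an unidentified product 154 Da heavier, despite good spike recovery and little leftover dinucleotide. My target is 1-methylguanosine, and the limited evidence shows no such product outside that family. I will integrate the two free nucleosides, convert each area with its own standard curve, divide 1-methylguanosine by guanosine and compare growth phases as usual.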